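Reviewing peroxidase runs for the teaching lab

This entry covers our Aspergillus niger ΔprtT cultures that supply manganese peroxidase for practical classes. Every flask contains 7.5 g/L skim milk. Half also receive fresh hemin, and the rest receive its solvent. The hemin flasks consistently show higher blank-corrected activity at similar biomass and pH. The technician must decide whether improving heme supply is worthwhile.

A quick diagnosis of heme shortage can be wrong when it rests on hemoglobin outperforming albumin, since heme-free milk or soy can match hemoglobin. Here milk is present throughout and only hemin differs, so the usual reading holds.

1. Subtract the solvent mean from the same-day hemin mean, because this isolates hemin's contribution.
2. Pursue heme supply if the confidence interval lies above zero, because added protein cannot explain that gain.
3. Recheck after changing strain or medium, because hemin helps in some laboratories and fails in others.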